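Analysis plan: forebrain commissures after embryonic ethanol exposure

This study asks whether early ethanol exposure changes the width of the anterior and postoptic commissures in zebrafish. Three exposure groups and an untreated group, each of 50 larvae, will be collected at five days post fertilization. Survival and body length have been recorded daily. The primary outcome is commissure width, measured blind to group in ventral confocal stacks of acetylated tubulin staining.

Ventral imaging requires removing the jaw and eyes. Paraformaldehyde fixation and hand dissection, at about five minutes per larva, would take around seventeen hours. We will therefore fix in trichloroacetic acid (TCA) and release the brains in batches with collagenase. This must be settled before collection, because cross-linked larvae cannot be assumed to come apart the same way.

**Preparation.** Each group will be processed separately.

1. Fix anesthetized larvae overnight at 4°C in 2% TCA in PBST, which is phosphate-buffered saline (PBS) with 1% Triton X-100.
2. Wash several times in PBST, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes.
3. Stop with several PBST washes when the bodies begin to separate, and no later than 20 minutes.
4. Swirl gently in a Petri dish of PBST and collect the freed brains.
5. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin, omitting methanol and proteinase K.
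6. Apply anti-acetylated tubulin at 1:1,000, wash, and apply secondary antibody at 1:500. Each incubation runs overnight at 4°C.
7. Mount in PBS in a well cut from layered electrical tape, sliding the coverslip to roll the ventral surface into view.

**Pilot.** The best collagenase type and temperature are unsettled, and the evidence for preservation is qualitative. We will first digest spare larvae at room temperature for 10, 15 and 20 minutes, and choose the time giving the most intact brains per starting larva. Fragmentation will prompt a shorter digestion. Untreated brains must show continuous commissures, so that preparation damage is not mistaken for an ethanol effect.

**Analysis.** We will report recovery for each group alongside its mean difference in width from controls, with confidence intervals. All measurements will use fluorescence, since TCA blurs bright-field anatomy. Any additional antibody will first be checked against paraformaldehyde-fixed specimens.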